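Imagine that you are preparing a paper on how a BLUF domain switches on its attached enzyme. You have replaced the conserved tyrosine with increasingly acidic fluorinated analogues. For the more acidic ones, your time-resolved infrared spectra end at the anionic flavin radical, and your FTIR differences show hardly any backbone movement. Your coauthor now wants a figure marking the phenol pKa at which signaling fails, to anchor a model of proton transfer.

A pulsed spectrum tells you the yield per excitation, and a difference spectrum tells you what changed when the light came on. Neither counts working enzymes. Poor yield can escape the first while still populating a long-lived state under constant light. Protein that was active all along escapes the second. So please resist using one to confirm a verdict drawn from the other. A variant you have plotted as dead may have almost normal catalytic efficiency, and then your boundary, and your model, are in the wrong place.

Build the figure from kinetics. Illuminate every variant continuously, titrate substrate, and plot kcat, KM and kcat/KM against pKa. Put absolute dark rates alongside, with wild type for comparison, to look for pre-activation. Add the visible flavin shift under sustained light, because a modest move to the red can accompany function that infrared misses.

The evidence here is slim, so let your own rates test that clue. And remember that fluorination changes reduction potential as well. Your boundary may not reflect acidity alone or carry over to another protein.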